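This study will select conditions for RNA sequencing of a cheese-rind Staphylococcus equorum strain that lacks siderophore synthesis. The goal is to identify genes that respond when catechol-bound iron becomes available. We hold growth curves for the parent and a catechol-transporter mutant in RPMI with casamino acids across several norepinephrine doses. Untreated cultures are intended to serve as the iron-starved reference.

Sequencing will wait until the reference is shown to lack usable catechol iron. Catechol-like material in casamino acids can deliver iron through the transporter, sustaining an untreated parent while its mutant fails. Our contrast would then compare two catechol-fed cultures and could miss the genes we want.

We will first inspect the zero-dose curves for a parent advantage. Because it is unknown how widely lots carry this activity, we will also regrow washed cells without norepinephrine, including or omitting the supplement, at zero and 20 µM added FeCl₃. An advantage created by the supplement and abolished by iron will prompt confirmation by complementation.

Our preferred sequencing medium is RPMI alone, with separately validated purified amino acids if iron-replete biomass is insufficient. If the hydrolysate proves indispensable, we will use a single lot and titrate heat-inactivated horse serum, starting at 0.05–0.2%, until the parent needs norepinephrine at 50–200 µM to grow.

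We will proceed when neither strain grows well untreated, excess iron restores both, and norepinephrine restores just the parent. The dose will be chosen from new curves, using treated minus untreated blank-corrected OD.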